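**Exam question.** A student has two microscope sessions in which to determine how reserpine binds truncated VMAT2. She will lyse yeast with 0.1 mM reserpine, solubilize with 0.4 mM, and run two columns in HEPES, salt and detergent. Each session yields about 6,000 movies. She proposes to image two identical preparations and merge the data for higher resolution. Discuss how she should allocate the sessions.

**Model answer.** Both replicates rest on one assumption, that a compound supplied at the start is present at the end. Binding kinetics can change when a protein leaves its energized membrane, and repeating a preparation repeats any failure to load or retain the compound.

Although considered nearly irreversible, reserpine can be absent from VMAT2 after drug-free purification. The cause is unresolved and findings vary among laboratories, so she must check. Otherwise, merging may only sharpen a map of an empty pocket.

She should split one purified preparation. Half receives 100 µM reserpine, in molar excess, for two hours on ice, which can fill the site without a proton gradient. The other half receives only solvent, and each gets one session.

Before either session, she should identify any enlarged species by gel and a mass spectrometry search against yeast proteins. A captured host complex may help align this small transporter, but the size shift demonstrates neither occupancy nor oligomerization. She should then process the datasets separately, start the early-only sample from an empty, lumen-facing model, and build reserpine only where density supports it.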